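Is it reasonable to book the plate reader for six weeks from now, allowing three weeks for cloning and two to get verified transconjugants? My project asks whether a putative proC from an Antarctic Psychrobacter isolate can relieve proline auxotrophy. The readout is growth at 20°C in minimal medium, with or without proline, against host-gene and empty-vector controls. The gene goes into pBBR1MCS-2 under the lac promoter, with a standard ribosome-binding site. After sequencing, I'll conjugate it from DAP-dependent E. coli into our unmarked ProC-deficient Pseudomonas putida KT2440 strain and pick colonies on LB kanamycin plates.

Three weeks is a fair allowance for putting a gene of under a kilobase into pBBR1MCS-2 and sequencing it, with the host-gene control built in parallel. Mating, selection, restreaking and colony PCR usually take about a week in P. putida, so two weeks leaves room for a repeat, and your sixth week is spare.

What could upset that schedule is a selection that cannot work, but the pieces fit. The plasmid is mobilizable and replicates in Pseudomonas, and the usual DAP-dependent donors supply the transfer functions. Those donors won't grow on LB without added DAP, and your recipient is unmarked, so there is no leftover kanamycin cassette to confuse selection. LB also supplies proline, which means you can recover transconjugants whether or not the Psychrobacter gene works.

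Expression is unlikely to hold you up either. KT2440 lacks the E. coli lac repressor, so the promoter should be active without induction, and you have supplied a ribosome-binding site. An Antarctic enzyme might be unstable in the warmth used for cloning and mating, but it isn't needed at those stages. It only has to work in the assay at 20°C, which is a sensible temperature for both the enzyme and the host.

As for interpretation, any residual route to proline in the host would appear as growth of the empty-vector strain without proline, so your design already exposes that. The host gene shows whether rescue from this plasmid is achievable, and the proline-supplemented wells separate failure to complement from a construct that simply makes cells sick. A negative result would not prove that the gene lacks ProC activity, since a foreign protein may express poorly, but that limits the conclusion without giving you a reason to delay the experiment.

Yes, book the reader for six weeks from now and go ahead as you have planned.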